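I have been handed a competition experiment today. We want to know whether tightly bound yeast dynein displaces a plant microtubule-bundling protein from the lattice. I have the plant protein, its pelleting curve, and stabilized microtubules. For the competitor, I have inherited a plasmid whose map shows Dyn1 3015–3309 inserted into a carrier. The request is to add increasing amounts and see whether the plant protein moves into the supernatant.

A lack of displacement would mean little unless my competitor really occupied the lattice. These boundaries worry me, because four residues can switch the stalk's helix register, and 3015–3309 behaves as the weak 89:82 form. Adding more would raise occupancy without supplying the state I was asked about.

I will graft Dyn1 3097–3220 between 23 residues of seryl-tRNA synthetase's outgoing helix and 29 of its return helix, in the established fusion vector, with no flexible linkers. I will express it at 16 °C and purify it at pH 8.0.

My other option is 3019–3309, the 85:82 register, locked by a K3077C/A3250C disulfide. That would only work if the plant protein tolerates non-reducing buffer.

Before competing anything, I will vary excess polymerized tubulin T and fit fraction bound = Bmax × T/(Kd + T). I expect about 1 µM for the graft and roughly ninefold weaker binding for the inherited fusion. That ratio rests on little evidence, so I will measure both. Then I will plot displacement against bound dynein.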